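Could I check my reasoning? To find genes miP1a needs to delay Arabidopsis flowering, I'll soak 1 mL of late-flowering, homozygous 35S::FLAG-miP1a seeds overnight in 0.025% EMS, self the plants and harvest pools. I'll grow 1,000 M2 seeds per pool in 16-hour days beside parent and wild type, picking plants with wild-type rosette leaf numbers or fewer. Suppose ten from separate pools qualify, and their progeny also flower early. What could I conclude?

The parent flowers late only while its transgene supplies enough functional miP1a. Anything that interrupts that supply will restore early flowering and pass this screen just as well as the loss of a required partner.

Silencing is the main concern. Homozygous 35S transgenes can lose expression spontaneously, and the silent state is often inherited, so early progeny do not exclude it. Separate pools indicate independent events, but silencing can arise repeatedly. With 1,000 plants per pool, a frequency of roughly one in a thousand could supply all the candidates, which is entirely plausible for such a line. The EMS dose is also about a tenth of the usual 0.2–0.3%, making true suppressors scarcer without reducing spontaneous silencing. Mutations in the transgene itself would give the same result, although its short coding sequence is a small target.

A second concern is bypass. Mutations in floral repressors such as ELF3 or PHYB can accelerate flowering without identifying anything miP1a needs. There are enough such genes to contribute candidates, particularly among plants flowering earlier than wild type.

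The supported conclusion is therefore ten independently recovered lines with heritable early flowering. They do not yet identify genes required for miP1a action, and some, possibly most, may simply have lost transgene activity. Each line should be checked for miP1a transcript and FLAG-tagged protein against the parent, and its transgene sequenced. Lines retaining intact, fully expressed miP1a should be backcrossed to the parent, tested for allelism and mapped, with causality confirmed by complementation or a second allele. Finally, each mutation should be examined without the transgene. A strong candidate largely abolishes the delay caused by miP1a, whereas a bypass mutation advances flowering in both backgrounds while leaving that delay evident.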